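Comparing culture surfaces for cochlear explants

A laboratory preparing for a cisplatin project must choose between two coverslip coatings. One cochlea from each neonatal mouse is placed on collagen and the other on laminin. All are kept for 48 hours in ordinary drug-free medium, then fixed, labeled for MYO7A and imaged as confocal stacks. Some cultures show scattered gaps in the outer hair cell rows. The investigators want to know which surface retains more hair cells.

Count the MYO7A-positive cells along equal lengths of the same cochlear region in every explant. Matching the region matters because hair cell density and vulnerability vary from base to apex, so uneven sampling could pass for an effect of the coating.

MYO7A counts can mislead after cisplatin exposure. A day at 500 μM can leave intact hair cells barely stained, probably by inhibiting protein synthesis, and survival must then be judged from phalloidin and nuclei. These cultures, however, spent their entire time in drug-free medium. That cause of fading is absent, and the existing stacks are suitable for an ordinary count.

1. Code the files so that the scorer does not know the coating.

2. Choose segments by a rule fixed in advance, such as three 100 μm lengths at set distances from the basal end. Apply the same exclusion rule for cut edges and dissection tears to both groups.

3. Measure each length along the curve of the inner hair cell row, since a straight line underestimates it.

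4. Step through the stack and mark each labeled cell body once. A flattened projection can merge cells that overlap. Keep separate totals for inner and outer hair cells, and read gaps in the rows as missing cells.

5. Calculate cells per 100 μm as 100 × cells counted ÷ length in micrometers. Average the segments to obtain one value per explant, because neighboring segments are not independent replicates.

6. Decode the files and subtract the collagen value from the laminin value for each animal. Report the mean paired difference with its confidence interval.

Adopt the coating that retains more hair cells. If the interval excludes any difference large enough to matter, choose on ease of attachment and cost. If it is too wide to support a decision, repeat the comparison with more animals.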